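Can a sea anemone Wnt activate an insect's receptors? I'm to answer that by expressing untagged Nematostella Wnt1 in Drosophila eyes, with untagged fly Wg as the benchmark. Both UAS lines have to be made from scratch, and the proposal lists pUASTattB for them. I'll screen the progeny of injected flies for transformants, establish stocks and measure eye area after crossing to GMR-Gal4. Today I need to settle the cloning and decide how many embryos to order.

The backbone matters more than the embryo count. My benchmark, along with untagged Wnt2, Wnt4, Wnt6 and Wnt10, can be lethal to injected larvae or pupae in pUASTattB before any driver is involved. Not every lab has this trouble with Wg, so I should measure survival here. But where it strikes, thousands of embryos can yield nothing, even with weaker DNA or rearing at 18°C.

If stray transcription from the hsp70 promoter is what kills them, an active anemone Wnt could be just as harmful. I can get lines for any fly Wnt with pJFRC81-Insulated-GGA at ZH-86Fb, and I'll have to see whether that extends to Nematostella. I must request it by its whole name, since plain pJFRC81 is another plasmid. The Wg stock won't survive as homozygotes and will need a balancer.

For each construct and a harmless control, I'll order about 250 embryos and tally larvae, pupae, adults and founders. Much worse survival than the control, with no founders, sends me back to the design. All three go into pJFRC81-Insulated-GGA at ZH-86Fb.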